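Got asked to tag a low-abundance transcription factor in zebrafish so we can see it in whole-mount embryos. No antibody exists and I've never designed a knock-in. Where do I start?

I'd use CRISPR to knock a small tandem epitope tag, such as 3xALFA or 3xHA, into the endogenous gene and detect it by immunostaining. Short inserts integrate relatively easily, and antibodies provide amplification that a scarce protein usually needs. If live imaging is essential, use mNeonGreen, accepting that it may be too dim.

Start by checking isoforms and expression on Ensembl and ZFIN, ideally with an HCR in situ so you know where and when to look. Choose a terminus shared by the relevant isoforms and clear of functional domains. My default is the C terminus, with a short glycine and serine linker, just before the stop codon. Inject mRNA for the tagged protein first to test nuclear localisation and staining.

Sequence the site in your own fish, because polymorphisms can defeat guides and homology arms. Test two or three guides cutting within about 10 bp of the insertion point. Order a single-stranded donor with 40 to 50 nt arms, designed so insertion or a silent change prevents recutting. Tandem tags may need a long single-stranded synthesis.

Inject about 1 nl of Cas9 protein, guide and donor at the one-cell stage, titrating for good survival. Check both junctions by PCR in some embryos, then raise around 100 siblings. At about three months, outcross them and screen their offspring, expecting only a few percent of founders to transmit a precise insertion. Sequence the whole allele in F1 fish, and later confirm that homozygotes are normal. Allow six to nine months for a usable line.

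For staining, begin with 4% formaldehyde for two hours at room temperature, permeabilise with Triton, and incubate in primary overnight at 4°C. Use PTU for older embryos, and always include untagged siblings. If the signal is faint, try tyramide amplification before redesigning.

Should insertion fail, try the other terminus or the GeneWeld plasmid approach, which can carry a fluorescent marker to simplify screening.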